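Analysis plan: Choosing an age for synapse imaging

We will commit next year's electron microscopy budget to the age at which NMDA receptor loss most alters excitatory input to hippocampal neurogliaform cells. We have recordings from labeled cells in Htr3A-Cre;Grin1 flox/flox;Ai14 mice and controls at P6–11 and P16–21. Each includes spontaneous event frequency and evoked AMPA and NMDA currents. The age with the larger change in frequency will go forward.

Before ranking ages, we will classify every cell by its NMDA/AMPA ratio, because pooling labeled cells could halve either effect. Although Nkx2.1-Cre gives nearly complete loss with this allele, we provisionally expect Htr3A-Cre to leave only a quarter without NMDA current and half with ratios above 1, at both ages. We will check those fractions in our recordings.

Cells below the age-matched control minimum will count as affected, and the others will serve as within-slice controls. If those resemble wild type, the larger frequency difference between classes will decide the age.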